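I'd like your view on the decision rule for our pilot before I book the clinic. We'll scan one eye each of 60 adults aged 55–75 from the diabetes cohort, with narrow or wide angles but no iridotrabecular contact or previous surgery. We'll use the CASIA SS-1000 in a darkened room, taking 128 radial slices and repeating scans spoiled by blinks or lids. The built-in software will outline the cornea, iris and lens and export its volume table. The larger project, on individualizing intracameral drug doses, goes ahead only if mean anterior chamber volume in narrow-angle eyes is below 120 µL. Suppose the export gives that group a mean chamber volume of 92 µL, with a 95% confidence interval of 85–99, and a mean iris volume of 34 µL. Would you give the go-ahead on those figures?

The whole interval lies below 120 µL, so sampling error is no obstacle. What I need to settle is whether the exported number is the volume the rule means.

The iris figure catches my eye, because 92 plus 34 is 126, which would cross the line. But is there any reason to add it? The anterior chamber is the fluid space bounded by the back of the cornea and the front of the iris and lens, and those are the surfaces being outlined. Iris volume is tissue, reported separately. Even if the chamber figure had wrongly included it, the correction would be downward. Aqueous behind the iris may matter for later dose modelling, but it is outside this criterion.

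Could segmentation be losing enough volume? The true mean would have to be about 30% above the estimate to reach 120. Narrow recesses are the hardest part to trace, but they hold little fluid, and without iridotrabecular contact there are no closed stretches to confuse the outline. With 128 radial slices and spoiled scans repeated, I see no plausible source for an error that large. A value of 92 is also believable for shallow chambers at this age.

Darkness widens the pupil and thickens the peripheral iris, but that mostly redistributes tissue, and it is the standard condition for assessing narrow angles. I would not expect lighting to account for 28 µL. Diabetes can thicken the lens and make the chamber shallower, which bears on generalizing to other patients but does not make the measurement wrong in this cohort. One eye per person keeps the observations independent, and the interval already reflects the size of the narrow-angle subgroup.

On those figures I would give the go-ahead, with high confidence, and book the clinic with the rule unchanged.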